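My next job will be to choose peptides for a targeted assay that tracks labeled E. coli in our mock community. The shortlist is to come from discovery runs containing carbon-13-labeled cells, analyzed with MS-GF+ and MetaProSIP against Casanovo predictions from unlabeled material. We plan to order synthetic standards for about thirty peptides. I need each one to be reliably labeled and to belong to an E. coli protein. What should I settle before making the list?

I'm buying exact sequences, so knowing that a spectrum is labeled isn't enough. I need the right peptide attached to it.

That makes the discovery database my first decision. If I fill it generously, variants weighing the same as E. coli peptides will score better on some spectra and be reported in their place. Checking hits against the E. coli proteome would stop me from ordering those variants, but the good candidates they pushed aside would stay missing. Whether rescoring could rescue them is unproven, and keeping the variants out already works.

So I'll restrict the Casanovo list to scores above 0.99, run MS-GF+ against it with spectrum-level false discovery held to 1%, and send those results to MetaProSIP. A few candidates available at 0.95 will drop out, yet my pool of labeled reference peptides should grow by around one in ten.

From that pool I'll pick thirty that recur across replicates and occur in no other member of the mix, and order standards for those.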